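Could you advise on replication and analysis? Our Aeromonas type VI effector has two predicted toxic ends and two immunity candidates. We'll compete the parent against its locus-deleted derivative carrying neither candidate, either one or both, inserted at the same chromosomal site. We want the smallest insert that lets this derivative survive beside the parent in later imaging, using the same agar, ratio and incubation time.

Plasmid loss would normally be my first question, but your inserts are chromosomal.

You are judging protective genes in only one background, where a gene will seem dispensable if its threat does no damage. Aeromonas lacking immunity can be inexplicably resistant to one of its own delivered domains, so assigning every pair can require a second species.

Your decision, though, concerns the survival of this derivative beside this parent under these conditions. A domain that spares it in the test will also spare it during imaging, whatever it might do to other bacteria.

Keep your four strains. Start with three or four independent cultures of each on separate days, averaging technical spots within cultures. Compare log-transformed survivor counts with day as a block, and choose the smallest insert whose survival is acceptably close to that given by both genes.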